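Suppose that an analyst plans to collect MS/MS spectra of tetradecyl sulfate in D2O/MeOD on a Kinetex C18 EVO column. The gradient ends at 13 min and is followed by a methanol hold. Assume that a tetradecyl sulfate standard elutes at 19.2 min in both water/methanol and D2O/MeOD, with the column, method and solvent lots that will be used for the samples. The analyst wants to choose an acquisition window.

**When can ordinary retention times mislead in deuterated eluents?**

They can mislead for long-tailed anionic surfactants in the methanol hold, which on this column can appear up to about 10 min early, near the end of the gradient.

**Which detail decides this case?**

The target's own standard has the same retention in both eluents under the exact conditions planned. That directly shows where to expect it, whatever causes shifts elsewhere.

**What should the analyst schedule?**

The analyst should keep the usual window, centered on 19.2 min, and run the samples.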